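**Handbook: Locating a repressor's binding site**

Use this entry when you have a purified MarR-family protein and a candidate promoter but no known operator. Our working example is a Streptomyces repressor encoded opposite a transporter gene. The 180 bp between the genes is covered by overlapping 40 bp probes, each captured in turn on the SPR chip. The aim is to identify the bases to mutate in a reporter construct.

1. **Count cysteines.** One per monomer can link dimers through disulfides. The extra mass may make every probe look positive. Cysteine-free proteins need no reductant.
2. **Keep the protein reduced from the first screen.** Purify with 1 mM TCEP, then add fresh 1 mM DTT to HBS-EP+ for both running and dilution. Stock buffer lacks reductant, and carryover is unreliable.
3. **Inject 10, 100 and 1,000 nM, including an unrelated probe.** Real operators can bind weakly.
4. **Normalize late, reference-subtracted responses.** Divide by captured DNA response × (dimer mass/probe mass) × 0.78. Ratios well above one suggest multimers or multiple sites.
5. **If all probes respond, pre-reduce and repeat with DTT, changing nothing else.** Do this before dilution, salt or competitor, since none of those breaks disulfides.
6. **Check the protein's size.** Nobody knows how common this problem is, so compare reduced, untreated and peroxide-treated samples on a nonreducing gel. If reduction changes nothing, examine charge effects, aggregation and surface binding.
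7. **Trim and align the selective probes.** Their shared sequence identifies the bases to mutate.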